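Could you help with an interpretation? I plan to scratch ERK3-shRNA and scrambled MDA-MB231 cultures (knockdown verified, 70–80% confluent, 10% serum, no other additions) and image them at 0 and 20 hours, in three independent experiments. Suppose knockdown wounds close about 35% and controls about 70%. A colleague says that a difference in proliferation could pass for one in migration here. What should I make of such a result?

Division does continue in 10% serum, so the question is how much closure it can supply. MDA-MB231 cells double in roughly 30 hours, giving about a 1.6-fold increase over 20 hours. For a typical gap of roughly 600 µm, 70% closure means each edge advances 210 µm, against 105 µm after knockdown. These speeds, about 10 and 5 µm per hour, are ordinary for crawling cells of this line.

Even if knockdown stopped division completely and closure scaled directly with cell number, 70% would fall only to about 44%. A more plausible 20–30% slowing of growth would leave roughly 61–64%. Both calculations are generous to proliferation, because at 70–80% confluence many daughters fill spaces behind the edge, and these loosely connected cells enter the wound mainly by crawling. Explaining 35% through cell number would require near-total arrest plus cell loss, which should be obvious in the cultures. Controls also remain short of full closure, so the readout has not saturated.

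The result would therefore support reduced migration after ERK3 knockdown, given comparable starting widths and densities. Proliferation could alter the size of the effect modestly but is unlikely to explain a halving. A parallel 20-hour cell count would quantify that contribution for the colleague.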